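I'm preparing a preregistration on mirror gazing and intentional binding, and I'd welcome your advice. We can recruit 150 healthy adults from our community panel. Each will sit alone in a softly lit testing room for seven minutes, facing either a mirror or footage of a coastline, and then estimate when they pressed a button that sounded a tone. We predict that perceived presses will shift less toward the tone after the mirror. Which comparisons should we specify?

Dissociation scores rise after passive, solitary viewing of nature footage in dim light. For average and high trait dissociators, that includes depersonalization/derealization (DPDR). Your coastline arm is thus a mild induction and could cut the apparent binding difference by something like half, though that estimate is loose.

Make your control seven minutes of reading a neutral art history article under identical conditions. Retain the coastline only if you can afford three arms. In that case, for reading, coastline, and mirror, register contrast weights of (2, −1, −1), followed by (0, 1, −1).

Assess trait dissociation on an earlier day. Collect DPDR and absorption at the start, after the activity, and after a brief, immediate binding task, and include an agency questionnaire. Analyze each state scale with a repeated-measures condition × time × trait model.

Predict that readers may grow more absorbed while their DPDR holds steady, and commit to testing this across trait levels. Both the reading control and the binding effect rest on modest evidence, so plan for a small effect.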